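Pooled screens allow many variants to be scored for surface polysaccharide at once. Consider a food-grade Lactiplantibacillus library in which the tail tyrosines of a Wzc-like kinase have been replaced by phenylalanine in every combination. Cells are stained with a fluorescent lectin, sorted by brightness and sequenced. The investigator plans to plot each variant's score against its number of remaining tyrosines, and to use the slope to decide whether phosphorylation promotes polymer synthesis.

Every substitution in this library removes a hydroxyl along with a phosphorylation site. In an oligomeric kinase, that hydroxyl may anchor the unmodified tail to an adjacent subunit. Because phosphorylation also releases the anchor, variants with fewer tyrosines can behave as though they were more phosphorylated. A smooth, reproducible slope may thus point in the wrong direction, however deeply the library is sequenced.

The screen needs three reference strains that retain every tail tyrosine. For the first, find the catalytic Walker A lysine by alignment and substitute alanine, preserving a protein that export may require. For the second, delete the partner phosphatase. A cysteine-to-serine substitution applies only to phosphatases with a catalytic cysteine and need not behave like deletion. For the third, combine both changes. It should resemble the first if the phosphatase acts by opposing this kinase.

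Run these references and the parent through the cytometer, and confirm their ranking with a chemical polymer assay. Phosphorylation is inhibitory if the inactive kinase makes more and the phosphatase mutant less. It is stimulatory if the order is reversed. Low output from both suggests cycling, but may instead reflect lost protein or impaired nucleotide binding.

Next, immunoblot for kinase abundance and phosphotyrosine. A scarce kinase can still support high output. Judge inactivation by comparing the double mutant with the phosphatase mutant, because the parent may have no detectable phosphotyrosine.

The library can now be used to identify important residues. Only variants that match the inactive kinase should be called unphosphorylated mimics. For discordant variants, measure oligomer mass by size-exclusion chromatography with light scattering. Include wild type treated with phosphatase, as it can autophosphorylate during expression.

Support for this reversal is narrow and its structural explanation indirect, and some bacteria do need kinase activity to make polymer. The references establish the direction in the strain at hand, although they cannot exclude effects through other kinase substrates.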